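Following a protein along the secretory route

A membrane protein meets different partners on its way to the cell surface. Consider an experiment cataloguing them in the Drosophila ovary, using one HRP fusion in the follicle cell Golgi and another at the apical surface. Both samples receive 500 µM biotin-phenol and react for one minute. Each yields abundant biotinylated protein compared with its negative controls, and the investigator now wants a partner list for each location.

Each location needs its own labelling conditions, established under the microscope. With substrate this plentiful, an apical enzyme can label mainly the basement membrane, micrometres away. The likely cause is that radicals exhaust nearby targets and diffuse to tyrosine-rich matrix. Negative controls miss the problem because the misplaced signal is a real product of the enzyme.

Prepare a descending substrate series for each fusion, such as 500, 50, 20, 10 and 5 µM. Keep loading at 30 minutes and the reaction at one minute with 1 mM peroxide. Stain bait and biotin together and examine the full thickness of the tissue. Subtract background from the biotin intensities at the bait and the matrix, then divide the first by the second. Choose a concentration giving a high ratio, matching peaks and consistently visible signal.

Inspect the plasma membrane too, since a Golgi enzyme can label it even at a few tens of micromolar. Roughly 10 µM for apical baits and 5 µM for Golgi baits are reasonable first guesses, though they rest on sparse imaging evidence. Retitrate whenever tissue preparation changes.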